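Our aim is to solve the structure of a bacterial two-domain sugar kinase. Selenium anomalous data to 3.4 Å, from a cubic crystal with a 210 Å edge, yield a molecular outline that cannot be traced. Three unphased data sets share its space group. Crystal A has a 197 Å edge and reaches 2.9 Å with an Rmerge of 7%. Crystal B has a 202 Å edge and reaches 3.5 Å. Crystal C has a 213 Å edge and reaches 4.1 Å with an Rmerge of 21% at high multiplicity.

Averaging partners will be prioritised by cell similarity, giving C, then B, then A. Resolution will not decide, since A's 6% shrinkage could conceal hinge motion that no single rigid transformation can accommodate. We will average the selenium map with C's amplitudes in DMMULTI, using a rough helix-based mask and refining from near identity. Crystal A will be phased subsequently, by molecular replacement with the two improved domain densities as independent models. These percentages are guides with slender support, so acceptance will depend on interpretable density for both domains and on Rfree.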